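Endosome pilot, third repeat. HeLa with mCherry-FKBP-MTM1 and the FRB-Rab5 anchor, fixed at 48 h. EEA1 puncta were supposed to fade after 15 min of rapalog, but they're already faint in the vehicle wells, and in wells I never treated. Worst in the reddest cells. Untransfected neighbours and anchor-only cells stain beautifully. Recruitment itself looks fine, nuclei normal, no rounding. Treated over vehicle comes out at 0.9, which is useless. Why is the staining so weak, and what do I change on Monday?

Your MTM1 is most likely stripping PI3P before recruitment. It is active in the cytosol, and EEA1 needs PI3P to bind endosomes, so 48 hours of high expression could leave little for rapalog to remove. The bright neighbours show that the staining itself works. Depletion before recruitment varies between enzymes and setups, so check it in yours.

On Monday, try the MTM1 plasmid at a third, a tenth and a thirtieth of the current amount. Keep the anchor constant, make up total DNA with empty vector, and fix at 16 to 24 hours. Run vehicle and 15 minutes of rapalog at each dose. Include phosphatase-dead MTM1 (C375S) plus anchor if you have it, since normal puncta in vehicle wells at matched brightness would confirm that catalytic activity is responsible.

Measure punctate EEA1 per cell, normalise to untransfected neighbours, and bin by mCherry intensity. You want the range where vehicle cells look normal and treated cells fade. Try this on your existing images first, as the dimmest cells may already show an effect. Expect some residual EEA1, because it also binds Rab5.

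If no dose gives a clean baseline, move to doxycycline-inducible MTM1 with a few hours of induction. If the baseline recovers but the response stays small, try 30 minutes of rapalog and read PI3P more directly with weakly expressed GFP-2xFYVE.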